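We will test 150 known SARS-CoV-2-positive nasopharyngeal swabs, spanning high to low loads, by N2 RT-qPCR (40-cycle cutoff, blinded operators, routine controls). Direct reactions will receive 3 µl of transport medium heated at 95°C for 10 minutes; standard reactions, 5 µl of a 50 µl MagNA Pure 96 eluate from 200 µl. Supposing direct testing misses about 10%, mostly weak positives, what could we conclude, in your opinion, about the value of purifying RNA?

Let's follow the sample down each route. On the direct side, heat opens virions but can also nick RNA, and the transport medium brings salts, protein and mucus into the reaction. Those could cost us signal. However, N2 is a short target and we add little medium, so we would expect a modest penalty in most swabs.

On the standard side, the beads and washes remove inhibitors, but the small elution volume does a second job. We put in 200 µl and recover 50 µl, concentrating the sample up to fourfold. Our 5 µl of eluate therefore represents 20 µl of medium, against 3 µl in the direct reaction. That is about 6.7 times as much template, or 2.7 cycles, at full recovery. Even at 50% recovery, extraction delivers over three times as much.

Is that enough to explain the misses? Suppose a weak swab supplies five copies to the standard reaction at full recovery. The direct reaction averages 0.75 copies, so about half of those wells contain no target, even with perfect chemistry. If a tenth to a fifth of our panel lies near that range, input alone could explain much or all of the loss. Inhibition would also remove weak positives first, so the pattern cannot separate the two.

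We could conclude that the whole extraction workflow detects about 10% more of this panel, mainly at low loads. We could not credit that gain to purification, because concentration is the likelier main cause. To isolate the value of cleanup, we would dilute the eluate 6.7-fold and run 5 µl beside 3 µl of heated medium, checking recovery with a spiked control. If the diluted eluate loses a similar share of weak positives, the advantage was input. Any advantage remaining would reflect cleanup or avoidance of heat damage.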